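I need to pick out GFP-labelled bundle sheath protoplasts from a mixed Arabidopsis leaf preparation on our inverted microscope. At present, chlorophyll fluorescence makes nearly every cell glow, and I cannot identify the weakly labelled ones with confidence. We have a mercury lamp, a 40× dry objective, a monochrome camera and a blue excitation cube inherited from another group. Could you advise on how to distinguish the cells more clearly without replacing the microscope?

Your inherited cube most likely has a long-pass emission filter, which lets red chlorophyll fluorescence through along with the GFP. A monochrome camera cannot tell the two apart. Check the filter for a marking such as LP515, or look through the eyepieces: bright red chloroplasts under blue excitation confirm it.

The fix is a band-pass emission filter of about 525/50 nm, or 510/20 nm for better discrimination at some cost in brightness. You can replace just that filter if the exciter is near 470/40 nm and the dichroic near 495 nm. Try borrowing a band-pass GFP or FITC cube first. If yours is already band-pass, inspect it for damage and check that it blocks 650 to 800 nm. Any far-red leak can be removed with an additional short-pass filter in front of the camera.

Then set the camera to 2 × 2 binning, start at 200 to 500 ms exposure, and turn off automatic gain and contrast scaling. Darken the room, switch off the transmitted light, centre the mercury lamp and close the field diaphragm around the candidate cell to reduce glare from its neighbours. Focus in bright field and shutter the excitation between images to limit bleaching.

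Image wild-type protoplasts with identical settings, and accept only cells clearly brighter than the brightest healthy controls. Cytosolic GFP should appear as a thin rim and around the chloroplasts, often with a visible nucleus. Damaged cells can fluoresce green too, so check that each candidate is round and intact. Bundle sheath protoplasts tend to be smaller, with fewer chloroplasts, which helps you shortlist them.

If weak cells remain ambiguous, take a second image through a red emission filter and compare background-subtracted green to red ratios, which should be higher in labelled cells. Digesting strips cut from around the veins will also give you more candidates, so you can afford to skip the doubtful ones.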